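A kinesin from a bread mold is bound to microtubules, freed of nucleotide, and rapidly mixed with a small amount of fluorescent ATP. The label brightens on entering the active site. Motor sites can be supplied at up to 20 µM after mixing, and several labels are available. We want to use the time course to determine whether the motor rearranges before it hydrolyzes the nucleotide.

Begin with what the detector sees. Above the free-nucleotide baseline, each complex contributes its fraction of the label, f, multiplied by its enhancement, ΔF.

Just after fast binding, the triphosphate complex gives fT × ΔFT. At completion, all the label is diphosphate, giving fD × ΔFD. If a slow rearrangement is followed by rapid cleavage and release, a single phase connects these levels:

Slow amplitude ≈ fD × ΔFD − fT × ΔFT.

This is zero when fD/fT = ΔFT/ΔFD. Thus, if the product complex has 25% more enhancement, losing just a fifth of the bound label hides the step completely. Greater losses turn it into a decline. Choosing a uniformly brighter dye merely scales both terms.

The quantity to control is fD. With enzyme in excess, mass action gives:

fD ≈ [E]/([E] + Kd).

Retaining 90% requires a diphosphate Kd no greater than [E]/9, or about 2 µM here. Rapid dissociation is harmless if rebinding maintains that occupancy. The procedure follows from this.

1. Measure each labeled diphosphate's binding to the motor-microtubule complex. Fit kobs = kon[diphosphate] + koff, check koff by an unlabeled ADP chase, and obtain Kd = koff/kon. Km is no substitute.

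2. Select the highest fD among analogs that are hydrolyzed and bind several times faster than the next step. Use 20 µM sites, no more than 4 µM nucleotide, and saturating microtubules.

3. Test the assumed endpoint by substituting diphosphate, which should give the same final signal.

4. Follow cleavage by quench-flow and phosphate release by biosensor. Fast events inherit the rate of a preceding bottleneck, so agreement with fluorescence cannot establish order.

5. Suppress cleavage using equivalently labeled ATPγS, and verify the suppression. A slow phase that remains supports prior rearrangement. Confirm that its rate levels off with motor concentration and that a single-isomer label preserves it.

The resulting rates are analog-specific. Microtubules weaken ADP binding to kinesin, so possibly no candidate will qualify. In that case, fit release explicitly, since zero amplitude does not imply an absent step.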